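A virologist would naturally assume that integrated HIV reporter copies, being inherited, hold steady as T cells divide. Yet copies per cell fall, probably because cells that express the virus lose ground to those that don't. A late harvest misreports what first happened.

Gene editors meet a similar surprise. Deliver an editor with polyethylenimine, and the share of cells carrying a permanent, harmless edit can drop. Those cells probably swallowed the most toxic reagent. Each time, the less encumbered cells inherit the flask.

Now try a bacterial problem.

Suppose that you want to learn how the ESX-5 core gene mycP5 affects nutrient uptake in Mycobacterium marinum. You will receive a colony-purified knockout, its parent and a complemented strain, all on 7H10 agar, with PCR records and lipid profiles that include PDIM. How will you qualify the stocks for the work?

Notice that your knockout is alive without a function it normally needs. Under that pressure, even a very rare escaper becomes the whole population. The missing gene is our encumbrance, and the escape happens to be a leaky outer membrane, which can make uptake look healthier than it should. The virologist can harvest sooner, but your selection finished before the parcel arrived.

You might reach for the lipid profile, since losing PDIM causes leaks. But a mutant can make PDIM and leak anyway, so ask what gets through. Put discs with 200 µg ampicillin and 25 µg clavulanic acid on all three strains, in triplicate. Both drugs must cross the outer membrane to act. If complementation restores PE_PGRS protein secretion but leaves the zones oversized, read that as a secondary defect, and assign to mycP5 only what complementation reverses.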